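Dear student,

When an assay asks for two things and you care about only one, its negatives are ambiguous.

Rats with spinal injuries are timed on a turning rod to assess their movement. Staying on takes both the capacity and the inclination, and many make no effort. Counting their zeros as failures makes the animals seem more disabled than they are.

Fungal cell fusion is often counted through colonies that inherit drug resistance from both parents. Some mutants fuse perfectly well under the microscope yet form few colonies, probably because they stall or die afterwards. In both cases, the thing of interest can be there while the score says otherwise.

Now to your project.

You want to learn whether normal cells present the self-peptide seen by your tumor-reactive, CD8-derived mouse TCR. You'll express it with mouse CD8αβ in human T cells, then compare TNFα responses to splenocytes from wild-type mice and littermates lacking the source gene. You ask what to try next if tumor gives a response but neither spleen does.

Presentation and recognition are your equivalent of fusion, and TNFα is the colony, a later achievement that may never follow. Normal cells probably carry less peptide than the tumor, perhaps too little for cytokine production. You might conclude that only tumors present it, or give up on a sound knockout comparison.

You can't watch recognition as one watches fungi fuse, so try another of its consequences before changing tissues. CD107a, which marks degranulation, can reveal clear splenocyte recognition when TNFα hardly moves. Put its antibody in at the beginning, add brefeldin A and monensin after an hour, and read both markers at five hours. Include cultured as well as fresh splenocytes, and titrate your peptide onto knockout cells to find each detection limit. If normal cells present enough of it, CD107a should rise with wild-type targets and not with knockouts. Don't declare the receptor blind to spleen on TNFα alone.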